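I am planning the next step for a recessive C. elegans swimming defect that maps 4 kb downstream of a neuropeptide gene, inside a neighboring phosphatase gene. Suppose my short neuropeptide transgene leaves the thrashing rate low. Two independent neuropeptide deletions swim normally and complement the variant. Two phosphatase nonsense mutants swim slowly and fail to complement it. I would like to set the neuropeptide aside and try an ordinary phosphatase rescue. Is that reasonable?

I should read the alleles and complementation first, since they do not depend on how much DNA I put in a construct. They point to the phosphatase. Losing it reproduces the defect and fails to complement the variant, while losing the neuropeptide does neither.

The map does resemble that of exp-1, whose social behavior variant lies inside the next gene. There, a compact construct fails even though the gene is right, and a 70 kb pair of fosmids rescues where either alone is ineffective. That is a reason to compare one fosmid with a wider pair at equal dose when a failed rescue conflicts with good genetics. My failed rescue would agree with the genetics, so I would have no case for building larger neuropeptide transgenes.

Short constructs rescue most worm mutants and are still the sensible first attempt. I will set the neuropeptide aside, clone the phosphatase with its usual promoter and downstream flank, and count thrashes in three independent lines alongside their siblings without the array.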